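**Handout: When does discarding material change an answer?**

Soil scientists isolate mineral particles in a dense salt solution. Rinsing the salt away also carries off carbon, probably by dispersing particles and dissolving organic matter. Soils lose different amounts, so the rinse distorts comparisons between them.

Geneticists estimating adaptation often discard very common variants. In DNA that doesn't recombine, this can remove evidence of harmful mutations riding along with beneficial ones, and so overstate adaptation. Yet when beneficial mutations compete with each other, the same cutoff improves the estimate.

Both steps discard a distinctive class of material. Whether that helps depends on the question.

**Exercise**

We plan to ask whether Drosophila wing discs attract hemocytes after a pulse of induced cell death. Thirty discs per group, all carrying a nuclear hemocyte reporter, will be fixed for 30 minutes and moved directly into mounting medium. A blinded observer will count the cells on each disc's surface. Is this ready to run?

**Solution**

No. The plan keeps a mixed population, and only part of it answers the question. Washing would remove loose hemocytes, as rinsing removes the more mobile carbon. But the soil remedy of leaving samples unwashed doesn't transfer, because soil scientists want a total. Our case resembles the helpful genetic cutoff: many hemocytes stick casually to any disc, and their variable numbers could bury a real difference.

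In cell competition, recruited hemocytes resist gentle washing, probably because they grip more tightly. Unequal retention is therefore the signal, though vigorous washing can erase it. Results are mixed between labs, so test this for induced death.

Add three or four gently rotated 10-minute washes in PBS with 0.1% Tween-20. First calibrate with zero to five washes, including a known recruiting genotype. Look for low, consistent controls while that genotype retains cells, then hold the protocol constant and report wash-resistant hemocytes per disc.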